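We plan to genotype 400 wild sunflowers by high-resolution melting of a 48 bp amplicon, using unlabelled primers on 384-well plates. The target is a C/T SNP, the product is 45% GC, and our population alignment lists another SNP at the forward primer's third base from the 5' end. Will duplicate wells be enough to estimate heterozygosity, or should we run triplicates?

Before counting wells, notice that you will judge a mixture after copying it, and its members offer the primer different sequences. When recovery depends on sequence, every repeat shortchanges the same member. People mapping transposons by PCR often see just one end of an insertion despite deep sequencing, probably because the other amplifies or aligns badly.

Your mixture is a heterozygote's two chromosomes. If only one mismatches the primer, it may be underrepresented, probably because its copying starts late. Three wells could then agree on a false homozygote, lowering your estimate.

The evidence is modest, but even a 5' mismatch can pull a heterozygote's curve toward the homozygote of the perfectly matched allele. Move that primer if you can, then screen about two dozen diverse plants, inspecting normalised and derivative curves. Treat a second heterozygote shape as a warning. If it repeats, use outside primers to sequence about 500 bp from an unusual heterozygote, a normal one and a homozygote. Replace the assay if a primer site varies, and settle replication once its replacement passes.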